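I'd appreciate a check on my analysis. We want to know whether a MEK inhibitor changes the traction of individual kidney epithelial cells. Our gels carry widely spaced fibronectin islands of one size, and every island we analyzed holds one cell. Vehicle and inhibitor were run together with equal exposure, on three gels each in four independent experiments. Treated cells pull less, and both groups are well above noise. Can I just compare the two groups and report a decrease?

Yes, the ordinary two-group comparison suits this experiment. Extra conditions are needed when the claim concerns epithelial sheets, where control traction can drop sharply as the monolayer closes while treated cells stay level. The apparent direction of a drug effect can then depend on the coverage chosen. Each of your cells sits alone on its island, so there is no sheet to close, and your question is about individual cells. You have no need for a confluence series.

Use identical reconstruction settings and calculate each cell's root mean square traction, T = sqrt(mean(tx² + ty²)), from the two traction components under its footprint. Average the cells on each gel, then the gels in each experiment. Calculate ln(T_inhibitor / T_vehicle) for each of the four experiments, and take the mean with a 95% confidence interval based on those four values. Exponentiate the mean and its limits to obtain a fold change.

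If that interval lies below one, report that the inhibitor lowers traction in isolated cells, giving the island size and gel stiffness.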